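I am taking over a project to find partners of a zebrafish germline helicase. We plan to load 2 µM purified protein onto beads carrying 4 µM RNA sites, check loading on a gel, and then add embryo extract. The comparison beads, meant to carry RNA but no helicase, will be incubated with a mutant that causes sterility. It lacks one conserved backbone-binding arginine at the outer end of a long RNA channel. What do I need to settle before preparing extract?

A pulldown band reports how much protein stays on the beads, and binding changes very little with affinity when the reagents are far above Kd. I should work out what that means for our loading step.

The bound fraction is [S − sqrt(S² − 4PR)] / (2P), with P the total protein, R the total sites and S = P + R + Kd. At our concentrations, a hypothetical Kd of 30 nM gives about 99% bound, and 300 nM still gives about 88%. Before washing, a tenfold weaker mutant would load almost fully.

Nor does sterility tell me that binding is gone. R843C has a strong effect on human UPF1 in cells, yet the purified helicase domain can come down nearly as well as wild type. I suspect that the other contacts along the channel take up the slack. My working prediction is therefore that our comparison beads would carry plenty of helicase, in which case real partners could appear in both samples and be dismissed.

Different groups have had different outcomes with such mutants, so I need a pilot.

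1. I will prepare four tubes, pairing each protein with RNA beads and with bare beads.
2. I will use the RNA, buffer, concentrations and washes planned for the real experiment, and process the tubes together.
3. I will run the eluates beside known portions of input, keeping the bands within the linear range.
4. I will calculate the fraction recovered and compare each protein with its bare-bead background.

If the mutant falls to background, it can serve as intended. If it loads like wild type, I will record that binding is mostly preserved in these conditions, and leave affinity out of my report until I have Kd values from gel-shift titrations.

The pilot goes first. Unless the mutant is at background, my comparison will be RNA beads with no added helicase.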